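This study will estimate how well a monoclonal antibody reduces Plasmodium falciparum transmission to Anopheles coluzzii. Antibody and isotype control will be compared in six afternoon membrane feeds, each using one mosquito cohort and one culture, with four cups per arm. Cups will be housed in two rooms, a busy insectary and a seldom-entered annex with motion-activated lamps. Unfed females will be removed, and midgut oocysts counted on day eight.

Lighting will be identical for all cups. Darkness around the meal raises oocyst prevalence and intensity even when feeding hour and meal size match, so removing unfed females would not make the rooms comparable. Annex controls could make an inactive antibody in the insectary look protective.

Every cup will be enclosed for three hours before feeding, fed under foil, and held in an opaque container for about 18 hours. All will then return to a timed 12:12 cycle. Each room will hold two cups per arm, and temperature and humidity will be logged inside the enclosures.

Prevalence will be modelled as binomial and counts as negative binomial, with zero inflation if needed. Treatment and room will be fixed effects, and feed and cup random effects. Efficacy, 100 × (1 − treated/control), will be reported for both outcomes beside the control values, which should reach 50% prevalence and five oocysts per midgut.

Because the lighting evidence comes from one colony and strain, a pilot will split cohorts between dark and lit cups in one incubator.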